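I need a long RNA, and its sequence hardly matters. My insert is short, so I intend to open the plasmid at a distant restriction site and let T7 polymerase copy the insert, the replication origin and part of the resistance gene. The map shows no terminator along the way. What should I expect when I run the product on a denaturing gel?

My first instinct is one band, matching the distance from promoter to cut. But that route crosses the origin, where T7 transcripts can end without any annotated terminator. On a pJET1.2 derivative at 37 °C, roughly half do. My plasmid and its origin's orientation may behave differently, so I should be ready for a second, shorter band without counting on that proportion.

I can predict where it would run: between the promoter's distances to the origin's near and far edges. To check, I'll cut separate samples just before the origin and at two sites beyond it, transcribe them together, and compare the DNase-treated RNA on the gel. A band in that size window from both longer templates, replaced by a slightly shorter run-off from the early cut, would point to the origin.

If I get only run-off RNA, I'll keep my design. If the origin band appears, I'll first try enough extra insert to reach my length before the origin, then check that RNA for new stops.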